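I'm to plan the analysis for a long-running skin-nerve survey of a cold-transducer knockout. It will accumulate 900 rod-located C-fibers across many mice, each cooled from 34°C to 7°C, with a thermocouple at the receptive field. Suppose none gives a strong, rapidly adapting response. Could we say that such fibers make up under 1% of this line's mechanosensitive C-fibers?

Failed cooling would be the first objection, but the thermocouple will document every ramp. What makes me pause is arguing from absence in a sample selected by a different stimulus. Scarce types slip through when so few individuals are examined that finding none is unremarkable. That's probably why 50 rod-located units can miss the strong cold responders in TRPM8 knockouts: a class as large as 6% could go unseen.

But that requires a small sample, and we'll have 900. The upper limit is about 3/900, or 0.3%. At 1%, I'd expect nine such fibers, and finding none would be very unlikely. Our claim covers only fibers that the rod can find, and the baseline is warm enough to reveal early responses.

So yes, the statement would stand. I'll keep the mechanical search as planned and report the count with its upper confidence limit.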